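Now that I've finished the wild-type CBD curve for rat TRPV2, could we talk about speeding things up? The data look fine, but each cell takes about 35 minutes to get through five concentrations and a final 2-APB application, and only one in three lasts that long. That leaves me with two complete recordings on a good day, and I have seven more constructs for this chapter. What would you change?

I'd stop requiring a full curve from every cell.

1. Apply one or two CBD concentrations, then 2-APB, aiming for 10 to 15 minutes. Fit the pooled, normalised data, with about five cells per concentration.

2. Check this on wild type first, because CBD sensitises the 2-APB response and shorter exposures could shift the curve. Keep timings fixed and use a fresh coverslip each time.

3. Triage the seven constructs at the wild-type EC50 and your top concentration, saving full curves for those that differ or need an EC50. Keep pA/pF too, since mutations can alter 2-APB responses.

If most need full curves, a calcium plate assay could rank them first. Your incomplete recordings may also be usable as current densities, provided they were stable before you lost them.

If slow plateaus still limit you, sensitising with one fast, agonist-free ramp to about 60 °C, then recording at 42 °C, may help. However, you'd need to redo wild type and check each construct's heat threshold and standing current.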